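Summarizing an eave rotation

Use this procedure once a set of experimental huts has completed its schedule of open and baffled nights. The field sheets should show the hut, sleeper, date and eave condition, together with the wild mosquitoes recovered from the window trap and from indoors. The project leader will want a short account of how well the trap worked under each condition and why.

1. Start with mean trap, room and combined catches per hut-night, split into anophelines and culicines. The percentage trapped cannot stand alone, because an emptier room raises it too.
2. Obtain baffled-to-open ratios with confidence intervals for all three, controlling for hut, sleeper and date. Lead with the trap ratio, as it measures any gain in capture.
3. Trace the percentage to its source using pooled counts: share odds ratio = trap ratio ÷ room ratio. Halving the room catch alone doubles the odds.
4. Name a mechanism last, since it depends on these counts. More trapped with an undiminished total makes diversion credible. A steady or reduced trap catch with fewer indoors demonstrates no improvement. A reduced total hints at hindered entry, which these collections do not directly measure.
5. Inspect control-hut denominators likewise, because modifying controls alters them.
6. Quote performance for eaves like those of local dwellings, where the trap will be used, noting that escapees are omitted.

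Experience elsewhere is mixed and the evidence is slight, so verify the pattern at each site.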